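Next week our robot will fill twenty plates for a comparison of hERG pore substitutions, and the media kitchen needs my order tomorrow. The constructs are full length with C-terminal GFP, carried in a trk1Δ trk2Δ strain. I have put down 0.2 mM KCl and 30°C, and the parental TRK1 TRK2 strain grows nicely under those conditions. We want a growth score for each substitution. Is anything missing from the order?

Order the base without potassium and the KCl separately. If the kitchen insists on one figure, give them 7.5 mM. hERG generally needs 5–10 mM to rescue, so 0.2 mM would make all your constructs appear inactive. The parental strain cannot validate the medium, because its transporters thrive on traces.

Published experience is uneven, so spend one plate checking before filling twenty. Put unmutated hERG and empty vector through 0, 1, 2, 5, 7.5, 10, 15, 20, 30 and 100 mM. Use thoroughly washed cells from 100 mM precultures, starting at OD 0.05 in inducing medium at pH 6.0 with potassium-free buffer. Read for four to five days at room temperature, and move to 30°C only after confirming rescue there.

Compare slopes of ln(blank-corrected OD) over time. You want the widest reproducible separation, just short of the concentration that lets vector grow. Fill the plates at that level, including both controls, a known inactive allele and 100 mM wells to reveal sick strains. The GFP tag can probably stay.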